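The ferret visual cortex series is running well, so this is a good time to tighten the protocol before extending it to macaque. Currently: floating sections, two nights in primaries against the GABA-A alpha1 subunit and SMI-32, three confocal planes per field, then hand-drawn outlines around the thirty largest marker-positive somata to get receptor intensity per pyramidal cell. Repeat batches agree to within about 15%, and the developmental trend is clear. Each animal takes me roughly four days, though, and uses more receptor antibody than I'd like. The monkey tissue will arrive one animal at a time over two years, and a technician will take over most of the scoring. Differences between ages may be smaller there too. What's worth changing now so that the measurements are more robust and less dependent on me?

I'd change cell selection first. The thirty largest SMI-32 somata are a biased sample, and both size and SMI-32 expression change with age, so you may be comparing different populations. They may also include large multipolar interneurons, and since parvalbumin cells are rich in alpha1, even a few could inflate your pyramidal average. Sample systematically from a random start within defined layers, using NeuN for outlines and a pyramidal marker such as neurogranin, validated across your ages. How much contamination you have had is uncertain, so add parvalbumin to a few ferret sections and take full stacks, as three planes rarely show dendritic shape. Call those large cells pyramidal only if they have a dominant apical dendrite heading toward the pia and the pyramidal marker agrees. Repeat the check on pilot macaque tissue.

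Next, control drift, since 15% could swamp the macaque differences. Standardize fixation, store sections in cryoprotectant at minus 20°C, and stain in batches of mixed ages, each with sections from one reference macaque. Reserve a single antibody lot, fix imaging settings and depth, and check a fluorescent standard each session.

To save time, segment with Cellpose on the NeuN channel and measure background-corrected receptor intensity in a fixed-width band at the cell edge. Have the technician review outlines blind to age, after you've both scored a common set. Rerun some ferret images to check that automation recovers your trend.

For antibody savings, try smaller wells and a twofold dilution series on pilot macaque tissue, keeping the two nights. Avoid reusing solutions, which adds variability. Then freeze the protocol before the first study animal.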